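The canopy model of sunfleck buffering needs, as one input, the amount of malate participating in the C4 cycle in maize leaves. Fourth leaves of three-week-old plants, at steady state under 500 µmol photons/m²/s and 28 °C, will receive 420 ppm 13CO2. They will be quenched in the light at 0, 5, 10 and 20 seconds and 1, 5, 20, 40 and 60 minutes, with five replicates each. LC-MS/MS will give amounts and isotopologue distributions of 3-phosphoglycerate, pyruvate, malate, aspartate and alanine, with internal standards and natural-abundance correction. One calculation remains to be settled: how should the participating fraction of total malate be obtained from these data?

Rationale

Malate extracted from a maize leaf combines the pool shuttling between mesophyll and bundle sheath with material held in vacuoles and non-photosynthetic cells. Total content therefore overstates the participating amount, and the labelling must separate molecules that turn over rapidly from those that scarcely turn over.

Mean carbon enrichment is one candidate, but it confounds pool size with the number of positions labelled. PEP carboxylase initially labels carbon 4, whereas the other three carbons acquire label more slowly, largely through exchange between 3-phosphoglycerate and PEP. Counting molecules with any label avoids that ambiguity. When should they be counted? By 20 minutes, label may also have filled pools that turn over in minutes without serving the shuttle, so a plateau, however clean, sets only an upper bound. Within 20 seconds such pools should contribute little, but the shuttle is incompletely labelled. Aspartate comes from the same oxaloacetate and can measure that incompleteness, assuming similar turnover and provided its M+0 goes on to fall towards zero.

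The participating percentage will therefore be 100 minus the intercept of malate M+0 regressed on aspartate M+0, both as percentages, using the individual 0 to 20 second samples. Findings on maize vary between laboratories, and the plateau may overstate the pool only slightly, so it will be calculated alongside to check the difference here.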